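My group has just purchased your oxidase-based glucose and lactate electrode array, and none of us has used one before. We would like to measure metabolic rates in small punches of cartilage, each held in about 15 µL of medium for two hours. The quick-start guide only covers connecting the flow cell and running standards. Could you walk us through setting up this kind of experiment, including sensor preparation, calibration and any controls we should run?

I'd incubate the punches in separate tubes and run the spent medium through the flow cell afterwards. This lets you test many at once and stops the sensors consuming glucose or releasing peroxide beside the tissue. Keep the flow on while reading, because the electrodes detect that peroxide, and in a small, still volume it can accumulate and inflate readings.

1. Hydrate the array in buffer and polarise it at the specified potential until the baseline is steady, allowing at least an hour. Flush out any bubbles.
2. Prepare serum-free medium with 2 to 5 mM glucose, since consumption is hard to see against 25 mM. Omit ascorbate and pyruvate, which can interfere, and use HEPES if working outside a CO2 incubator.
3. Check how much sample the flow cell needs for a stable reading. You will probably need to dilute, perhaps 10 µL into 40 µL of buffer.
4. Calibrate with a blank and five standards spanning about 0 to 5 mM of each analyte, made in medium and diluted like your samples. Check linearity, and run each analyte alone once to detect crosstalk.
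5. Cut uniform punches, starting at 2 mm across, and rest them overnight in culture medium. Equilibrate in assay medium for an hour, with a couple of changes, so stored lactate isn't mistaken for production.
6. Blot gently, submerge each in 15 µL and incubate for two hours at 37 °C in a tightly capped PCR tube. Include medium-only tubes and freeze-thaw-killed punches, with about six live punches per condition.
7. Read samples at the calibration temperature and flow rate, repeating a middle standard every five samples. Recalibrate if it shifts by more than about 5%.
8. Multiply the concentration difference from the medium-only control by the incubation volume, then divide by time and wet weight or DNA content.

Make your first run a pilot with one, two and four hour incubations, aiming for 10 to 30% glucose depletion. Cartilage is largely glycolytic, so expect up to about two lactate molecules per glucose. If glucose barely changes, rely on lactate or add more tissue.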